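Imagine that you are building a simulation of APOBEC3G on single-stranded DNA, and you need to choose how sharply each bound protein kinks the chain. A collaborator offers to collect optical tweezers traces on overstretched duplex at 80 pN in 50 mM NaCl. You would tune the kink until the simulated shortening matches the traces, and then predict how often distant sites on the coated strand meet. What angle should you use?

Before you tune anything, count the strands. Your simulation has one. Your collaborator's tether has two, because the complement stays attached after melting. Under these conditions, APOBEC3G shortens that tether roughly ten times more than it shortens a single strand. Fit to it, and you will make the kinks far too sharp, and every contact probability will inherit the mistake.

Where does the extra shortening come from? Our best guess is that the protein links the strands and they split the tension, although the second strand might permit real compaction. Neither process belongs in a one-strand model.

So ask for a different preparation. Have your collaborator hold the duplex at 50 pN and use the exonuclease activity of T7 DNA polymerase to chew away the complement. Then they should go back to 80 pN in the same measurement buffer and record the shortening with 50 nM protein. Ask for 10 pN too, where the single strand shortens about four times more, because your model should capture that. Choose your angle from those single-strand amplitudes.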